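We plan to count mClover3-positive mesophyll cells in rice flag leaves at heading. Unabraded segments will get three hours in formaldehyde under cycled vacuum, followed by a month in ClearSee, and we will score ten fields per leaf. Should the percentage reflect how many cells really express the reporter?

Your signal has to outlast a step built to remove things, and such steps can also remove anything insufficiently anchored. An enzyme used to collect cells from cultured heart tissue probably takes the dish's attachment coating as well, so later harvests understate what the tissue can supply.

Likewise, expect clearing to leave your percentage too low, by an unknown amount, with expressing cells scored as negative.

Three hours is right for mClover3, but it also needs scraping, possibly because the intact surface hinders fixative entry. This is particular to the protein, as tdTomato manages with 1.5 hours. Scrape the upper surface two or three times, keep it wet, and then fix as planned. In a pilot, check that your mesophyll is undamaged and that shallow cells bright in live tissue remain bright after clearing.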